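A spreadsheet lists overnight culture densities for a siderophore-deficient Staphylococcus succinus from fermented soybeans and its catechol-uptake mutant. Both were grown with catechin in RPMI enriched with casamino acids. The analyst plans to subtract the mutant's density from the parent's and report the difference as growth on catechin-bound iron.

Casamino acids are the ingredient to question, since they can contain catechol-like iron carriers that use the same transporter. Below saturation, approximately, parent − mutant = catechin-supported growth + supplement-supported growth. The parent can therefore win with no catechin present.

The last term is unknown for this stock. To expose it, omit catechin and compare both strains with and without the supplement, each with and without 20 µM FeCl₃. Suspect carriers if iron erases a gap the supplement creates. In a validated medium lacking that gap, calculate blank-corrected OD with catechin minus OD without. This gain should shrink in the mutant and return with complementation.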